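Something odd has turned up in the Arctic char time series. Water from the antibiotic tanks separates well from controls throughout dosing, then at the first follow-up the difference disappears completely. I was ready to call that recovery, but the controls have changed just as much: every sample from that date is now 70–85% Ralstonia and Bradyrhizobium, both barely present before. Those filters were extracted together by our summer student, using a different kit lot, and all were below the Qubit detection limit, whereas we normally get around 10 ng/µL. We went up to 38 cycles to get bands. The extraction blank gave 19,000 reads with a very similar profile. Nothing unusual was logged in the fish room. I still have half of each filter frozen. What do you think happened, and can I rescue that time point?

This is almost certainly reagent contamination dominating a failed extraction, so it tells you nothing about recovery. Ralstonia and Bradyrhizobium are classic kit contaminants, your blank matches the samples, and 38 cycles will amplify that background. The frozen halves give you a good chance of rescue.

Contamination doesn't explain the lost yield, though. My first suspect is a handling slip, such as no ethanol in the new kit's wash buffer or missed bead beating, followed by a faulty lot. Go through the bottles and steps with the student. Less likely, the filters held little DNA, so check filtered volumes and storage.

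Before touching the halves, extract spare tank-water filters with both the new lot and a trusted one, including blanks. If only the new lot fails, blame its reagents or their preparation. If both work, handling is likeliest. Then extract one control half with the proven kit, eluting in a smaller volume. If the yield is reasonable, process the rest at your usual cycle number, with blanks and a mock community.

If it is still low, compare it with the blank by 16S qPCR and sequence only samples well above background. Failing that, report the date as missing and judge recovery from later follow-ups. I wouldn't subtract the contaminants and analyse the remainder, as those reads are also unreliable.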